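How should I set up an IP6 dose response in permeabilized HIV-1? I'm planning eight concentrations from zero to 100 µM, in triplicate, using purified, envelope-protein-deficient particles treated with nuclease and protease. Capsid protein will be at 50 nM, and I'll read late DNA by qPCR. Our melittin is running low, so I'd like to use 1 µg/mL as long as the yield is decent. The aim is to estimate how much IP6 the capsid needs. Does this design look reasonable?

A curve run straight away at 1 µg/mL could understate how much the capsid needs IP6. With less than about 2.5 µg/mL melittin, late DNA can form even in your zero-IP6 wells. The curve would start high and look shallow, and a decent yield would give you no warning.

If gently opened particles keep the IP6 they packaged, your zero would not really be zero, and if remnants of membrane protect the core, it would need less help. The same check serves in either case.

1. Run a pilot at 1, 2.5 and 10 µg/mL melittin, giving each dose one reaction with 40 µM IP6 and one without. Those pairs are the essential part.
2. Keep capsid protein at 50 nM in 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin.
3. Supply ATP at 1.124 mM, GTP at 323 µM, UTP at 173 µM and CTP at 25 µM. For DNA synthesis, supply dATP at 5.2 µM, dGTP at 4.6 µM, dCTP at 6 µM and dTTP at 8 µM.
4. Include a no-melittin tube and a no-dNTP tube. You need the latter because plasmid carryover also lifts the bottom of a curve.
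5. Leave everything at 37°C for 16 hours, then measure late products.
6. Find a dose where the IP6 tube is strong and its partner is clearly lower. If 1 µg/mL manages that, keep it and save your reagent. If its dependence is weak, turn first to 10 µg/mL, which gives efficient, IP6-dependent synthesis with this kind of preparation.

Since your stock is short, order any replacement before the pilot, because a new melittin lot calls for its own titration ahead of a big experiment. Then run all eight IP6 concentrations with the lot and dose that passed.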